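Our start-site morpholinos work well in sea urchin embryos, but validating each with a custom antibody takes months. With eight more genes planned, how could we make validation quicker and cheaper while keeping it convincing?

I'd replace routine antibodies with a second, non-overlapping morpholino in each gene's 5' UTR, and add mRNA rescue for the central claims. Both test specificity, which showing protein loss doesn't do.

Sequence the target regions from several adults first, because urchins are highly polymorphic. Screen all eight genes with one oligo each, at roughly 100, 200 and 400 µM in the needle, and buy second oligos for those worth pursuing. Look for matching phenotypes and marker changes across three crosses, scored blind against a dose-matched control.

For a cheap activity check, put each target site in frame ahead of GFP, using a tailed PCR primer with a T7 promoter to avoid cloning. Inject the capped, polyadenylated RNA with an untargeted red reporter. Selective loss of green gives an answer within a day, though it doesn't prove that endogenous protein has fallen. Map each target onto the genome too. An oligo spanning an exon junction or binding within an internal exon may also alter splicing, which the reporter would miss, so check those by RT-PCR from the flanking exons for a retained intron or skipped exon.

Rescue RNA must lack the binding site, and needs titrating alone first. If ectopic expression is disruptive, use F0 CRISPR as independent evidence. For zygotic genes, a splice blocker is another good second oligo, since RT-PCR measures its effect directly.

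Save protein measurements for negative results, disagreeing oligos or suspected maternal stores, and try cross-reacting antibodies or targeted mass spectrometry first. Running one antibody-validated gene through the new scheme will give reviewers a useful benchmark.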